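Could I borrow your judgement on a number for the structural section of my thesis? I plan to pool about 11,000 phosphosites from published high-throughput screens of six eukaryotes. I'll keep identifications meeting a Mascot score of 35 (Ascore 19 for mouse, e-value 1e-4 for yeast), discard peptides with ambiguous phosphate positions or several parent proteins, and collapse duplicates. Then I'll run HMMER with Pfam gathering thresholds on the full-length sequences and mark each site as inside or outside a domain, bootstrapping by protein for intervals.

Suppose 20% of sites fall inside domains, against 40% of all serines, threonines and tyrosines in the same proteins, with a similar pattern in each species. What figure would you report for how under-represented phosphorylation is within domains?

Your score cutoffs differ between screens, and each will admit some false sites, so I'd first ask whether those could create the deficit. Wrong identifications should land roughly like background residues, about 40% inside domains, which would pull your figure towards no depletion. If 5% of sites were false, the real fraction inside would be about 19%. Even if every false site fell outside a domain, removing them would only raise it to 21%, and half the dataset would have to be wrong in that one direction to erase the effect. A misplaced phosphate usually moves only a few residues and seldom crosses a domain boundary. With those filters and six species agreeing, I'm comfortable with the number.

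I'd report that phosphosites are twofold under-represented in Pfam domains: 20% observed against 40% expected, a ratio of 0.5, with your protein-level bootstrap interval. That is about 2,200 sites where you would expect 4,400. If you also want the direct comparison, the per-residue frequency inside domains is about 0.38 times that outside.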